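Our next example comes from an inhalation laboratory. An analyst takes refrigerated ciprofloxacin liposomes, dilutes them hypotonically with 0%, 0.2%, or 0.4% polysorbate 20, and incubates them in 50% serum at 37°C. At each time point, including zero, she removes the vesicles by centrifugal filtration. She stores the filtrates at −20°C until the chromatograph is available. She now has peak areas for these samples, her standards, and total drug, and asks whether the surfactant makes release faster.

You may remember that freezing changes these liposomes. With polysorbate 80 they agglomerate, sucrose notwithstanding. With polysorbate 20 or Brij 30 they survive, but the surfactant mostly provides a burst of free drug. Meanwhile, the cargo crystallizes, leaving less in solution to drive release, and the rate falls by about half.

Now look at what went into her freezer. It was filtrate. The vesicles had been removed, and the release she was measuring had already happened. Those effects require liposomes to be frozen, and hers never were. She can analyze the experiment in the standard way.

She begins with the routine check that her assay recovers drug properly through filtration and storage, using her standards. She then converts peak areas to concentrations and corrects for dilution. Dividing each free concentration by the matching total and multiplying by one hundred gives R, the percentage of drug that is free.

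Next she plots R against time for each surfactant level. To express release as a share of what began inside, she calculates 100 × (R30 − R0)/(100 − R0), using the zero and thirty-minute readings. She repeats that calculation for the later times.

Then she compares each surfactant curve with the surfactant-free one, judging the gap against the scatter among replicates. If the treated vesicles consistently lose a larger share of their contents, she should conclude that the surfactant accelerates release. That is what we expect from 0.2–0.4% polysorbate 20 in a hypotonic liquid preparation, although the evidence is narrow enough that she should confirm it on another batch.

She has no reason to add sucrose, prepare frozen liposome controls, or look for crystals by cryo-electron microscopy. Her curves describe the liquid formulation in vitro, and they answer the question she asked.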